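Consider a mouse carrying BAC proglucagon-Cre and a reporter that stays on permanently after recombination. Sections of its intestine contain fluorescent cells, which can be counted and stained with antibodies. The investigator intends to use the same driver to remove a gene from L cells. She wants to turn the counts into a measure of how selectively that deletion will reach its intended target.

Fluorescence records past Cre activity. Labelled mucosal cells therefore include GLP-1 cells (L), other epithelial cells (E) and, with this driver, hormone-negative villus mesenchyme (M). Hence specificity = L/(L + E + M).

Scoring only epithelium gives L/(L + E), an overestimate that omits cells apparently capable of driving polyps after tumour suppressor loss.

Because M appears postnatally, sample adults. Because it occupies villus cores, count lamina propria fully. Because endocrine, neuronal and leukocyte markers cannot identify it, combine GLP-1 with vimentin and α-smooth muscle actin. Its size is poorly established, so measure it in your colony.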